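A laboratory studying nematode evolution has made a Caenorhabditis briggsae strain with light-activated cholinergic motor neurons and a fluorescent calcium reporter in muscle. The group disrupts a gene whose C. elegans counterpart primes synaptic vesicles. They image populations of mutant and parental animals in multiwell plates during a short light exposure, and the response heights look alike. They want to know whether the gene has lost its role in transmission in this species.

**1. Do matching heights show that the gene is dispensable?**

They do not. In C. elegans, priming mutants with almost no evoked current can produce normal calcium peaks, probably because the muscle becomes more excitable. The same masking could occur here.

**2. What should the group measure instead?**

They should measure how well the response lasts. After recording a baseline, they should illuminate for about two minutes, remove the light-induced offset, and divide each well's fluorescence change by its own maximum. Subtracting the parental curve from the mutant curve reveals earlier fatigue as negative values after the peak. The average normalised signal over a late window provides a score to compare across at least three independent replicates.

**3. How far can they trust the outcome?**

The pattern rests on few C. elegans alleles, and its transfer to another species is untested. They should pilot a known release mutant, starting with 90–120 seconds, fix the window that best separates controls relative to scatter, and validate it on fresh animals. Faster fading would suggest impaired transmission, but establishing a priming defect would require electrophysiology.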